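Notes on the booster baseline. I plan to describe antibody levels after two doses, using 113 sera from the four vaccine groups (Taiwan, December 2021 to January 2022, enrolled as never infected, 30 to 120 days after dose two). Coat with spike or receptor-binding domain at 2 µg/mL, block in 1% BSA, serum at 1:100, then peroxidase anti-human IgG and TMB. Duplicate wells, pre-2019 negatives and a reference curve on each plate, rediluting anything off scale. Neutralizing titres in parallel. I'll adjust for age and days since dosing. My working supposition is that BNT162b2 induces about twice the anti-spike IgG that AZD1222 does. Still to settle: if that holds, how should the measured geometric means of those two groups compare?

TMB colour tracks the IgG bound to the coated antigen, and reading it against the reference curve, with off-scale sera rediluted, gives values proportional to antibody concentration. A twofold difference in serum should therefore survive measurement. The assay cannot tell whether vaccine or infection raised that IgG, so could unrecognised infections distort the comparison? They would have to be reasonably common and fall unevenly between groups. Taiwan had very little community transmission up to January 2022, with cumulative confirmed cases at roughly 0.1% of the population. Even allowing for severalfold undercounting, I would expect no more than about one infected person among 113. One tenfold-raised value in a group of about 28 would lift its geometric mean by only around 9%, far short of a doubling.

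If the supposition holds, the BNT162b2 geometric mean should be about twice the AZD1222 mean, within sampling error, a gap of about 0.3 log10 units. I'll fit log concentrations with age and days since dosing as covariates, and report the adjusted ratio with its 95% confidence interval.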